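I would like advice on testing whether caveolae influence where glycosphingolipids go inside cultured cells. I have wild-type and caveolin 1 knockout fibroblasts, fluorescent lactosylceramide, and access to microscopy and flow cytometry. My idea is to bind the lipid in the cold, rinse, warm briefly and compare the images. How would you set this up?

Make prolonged loading your main experiment. Caveolae are a slow, minor route, so brief uptake can look normal in cells that missort lipid after hours of excess. A longer chase alone adds no lipid.

1. Leave 5 µM albumin-complexed BODIPY-lactosylceramide on the cells for 3 hours at 37 °C.
2. Wash and chase for 1 hour at 37 °C, adding 20 nM LysoTracker Deep Red near the end.
3. Image live. Divide each cell's background-corrected BODIPY signal in the LysoTracker mask by its total signal, and offset one channel to estimate chance overlap.
4. Measure retention by flow cytometry.
5. Include cold-binding and 15-minute samples as controls that should match between genotypes.

Expect a Golgi-like pool in wild-type cells, and lysosomal puncta with greater retention in knockouts. Confirm accumulation with unlabeled GM1, and check that probe metabolism and cathepsin activity are similar.

Not every lab finds the same thing, so verify the pattern in several clones, ideally with caveolin 1 restored. Its relevance to normal lipid loads remains unestablished.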